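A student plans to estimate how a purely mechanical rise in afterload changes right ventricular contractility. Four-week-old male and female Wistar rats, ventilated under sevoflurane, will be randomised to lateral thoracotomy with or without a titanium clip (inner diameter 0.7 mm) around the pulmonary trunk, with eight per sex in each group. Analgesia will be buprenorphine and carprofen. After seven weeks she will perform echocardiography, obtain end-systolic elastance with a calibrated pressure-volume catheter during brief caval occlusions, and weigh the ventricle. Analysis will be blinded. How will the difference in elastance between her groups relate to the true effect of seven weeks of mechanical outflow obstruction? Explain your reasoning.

A pulmonary trunk clip creates a fixed obstruction that becomes relatively tighter as the rat grows. Pressure rises upstream, in the right ventricle. Caval occlusion then varies filling to trace the end-systolic pressure-volume relation, whose slope, elastance, is a relatively load-independent index of chamber contractility.

Could remodelling of the small lung arteries add a second load? They lie downstream of the clip, where pressure and flow are normal or reduced, and there is no hypoxic or toxic exposure to drive narrowing. Any change in their resistance would be minor beside that of a 0.7 mm opening. Anaesthesia, thoracotomy and analgesia are shared with the shams, and the groups are randomised and balanced for sex.

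The difference in elastance should therefore estimate the true effect of seven weeks of mechanical obstruction, within sampling error. Elastance will most likely be higher in banded rats as the ventricle hypertrophies and adapts to its load.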